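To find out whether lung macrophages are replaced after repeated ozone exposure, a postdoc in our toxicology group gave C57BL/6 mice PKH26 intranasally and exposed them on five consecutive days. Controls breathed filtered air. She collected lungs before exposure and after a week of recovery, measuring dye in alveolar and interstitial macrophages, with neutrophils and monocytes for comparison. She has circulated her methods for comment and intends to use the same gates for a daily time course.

The gates first need testing while the lungs are inflamed. During allergen challenge, dendritic cells can take on PKH26 temporarily even though monocytes and granulocytes do not. Whether ozone does the same is uncertain, since the evidence comes from one allergy model. However, her pre-exposure, air and recovery samples could all conceal it, and stray dendritic cells would make replacement look smaller.

She should collect three or four labeled ozone mice, matching air controls and an undyed ozone mouse when macrophage turnover is greatest, then repeat on another exposure day. The undyed animal sets the cutoff. With a constant panel, she should separate dendritic cells from macrophages using CD64 and MerTK, add eosinophils, and only then obtain labeled counts and percentages for every gate. Non-macrophages near control levels would support specificity. Positive dendritic cells would call for reanalysis with tighter macrophage gates and independent evidence of residency.

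Her pre-exposure files remain useful. Nasal dosing can label the interstitial gate substantially, so she should quantify each compartment's initial labeling, confirm it with the new panel, and compare later values with that.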